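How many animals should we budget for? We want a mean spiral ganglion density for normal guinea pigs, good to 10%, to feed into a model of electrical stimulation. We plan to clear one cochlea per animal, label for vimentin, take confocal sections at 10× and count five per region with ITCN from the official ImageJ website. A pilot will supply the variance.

The usual objection, that two ears from one animal aren't independent, doesn't arise with one cochlea each.

Before calculating anything, though, notice that you want an absolute number, and every image will pass through the same automatic detector. If its rule for accepting objects is too generous, all the samples err together. Replication then narrows the confidence interval around the wrong value.

Your rule comes with your download. ITCN exists in two versions, and the ImageJ website's reportedly has no threshold setting and runs at 0.0. It finds about 1.6 times as many neurons as a person does, probably because faint peaks pass as cells. You could meet your precision target and still give your model some 60% too many neurons.

So look for a threshold field before starting the pilot. If there is none, install the UC Santa Barbara version and set it to 0.1. Anything counted at 0.0 that can't be rerun can be multiplied by about 0.63, but only for a rough whole-cochlea mean. Have identical areas from every turn counted blind by hand to check agreement. Then take the between-animal standard deviation from the counts at 0.1, and choose enough animals to bring the confidence limits within 10% of that mean.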